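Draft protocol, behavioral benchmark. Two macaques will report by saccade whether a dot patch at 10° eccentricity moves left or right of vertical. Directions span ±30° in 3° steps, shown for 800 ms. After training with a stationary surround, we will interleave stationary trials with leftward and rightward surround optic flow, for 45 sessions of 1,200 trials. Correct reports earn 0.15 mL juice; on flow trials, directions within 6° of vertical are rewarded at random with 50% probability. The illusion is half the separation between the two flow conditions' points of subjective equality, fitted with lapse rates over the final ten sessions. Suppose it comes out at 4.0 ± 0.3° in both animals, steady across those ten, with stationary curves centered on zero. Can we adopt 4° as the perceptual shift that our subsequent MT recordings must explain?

A fixed saccade preference cannot readily explain the result, because it cancels in the separation between flow conditions and the stationary curves are centered. Fitted lapse rates limit distortion from inattention, and 3° steps with this many trials can resolve a 4° shift. The estimate is therefore a sound description of late-session choices.

Equating choices with perception requires more. A point of subjective equality measures an illusion most cleanly in an observer who has no incentive to correct it. These animals will have completed 42,000 trials with reward at stake before the analyzed sessions begin. Random reward removes the incentive within 6° of vertical, but at 9° and beyond, juice depends on the physical direction. A 4° shift appears safely inside that window, yet it is the value measured after training and cannot show that the original shift was inside it. If the illusion were initially 10°, for example, faithful reports would often lose reward at 9° and 12°. Since the surround is visible, an animal could learn a separate decision criterion for each flow direction, reducing its measured bias until errors became uncommon.

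The reassuring observations do not exclude this. Flow-specific compensation would leave stationary curves centered, a learned strategy could be stable for ten sessions, and two animals on the same reward schedule could converge on the same residual. Compensation remains a risk rather than a finding, but MT could then carry a larger shift than the choices reveal.

With high confidence, the late sessions alone do not justify adopting 4° as the perceptual shift. The shift should first be fitted session by session from the first exposure to flow, which needs no new data. If it is near 4° from the outset, it can be adopted. If it declines toward 4°, that value should be treated as a trained residual, with the earliest reliable estimates serving as the better perceptual benchmark.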